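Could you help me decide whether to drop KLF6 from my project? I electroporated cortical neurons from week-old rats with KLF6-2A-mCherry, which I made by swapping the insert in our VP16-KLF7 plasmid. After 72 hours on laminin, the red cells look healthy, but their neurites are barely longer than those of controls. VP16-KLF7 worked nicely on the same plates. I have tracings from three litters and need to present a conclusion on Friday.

Results like yours can arise because the 2A-mCherry design can erase most of KLF6's growth effect, even though VP16-KLF7 tolerates it. Red fluorescence does not establish that KLF6 is fully active, so retest before dropping it.

Clone untagged, wildtype KLF6 with its stop codon into a CMV vector. Co-transfect one part separate EGFP plasmid with four parts KLF6 plasmid. For controls, replace KLF6 with EBFP in the same backbone, keeping total DNA equal. Confirm elevated KLF6 in green neurons by immunostaining, then compare their lengths across three litters. On Friday, call the question unresolved.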